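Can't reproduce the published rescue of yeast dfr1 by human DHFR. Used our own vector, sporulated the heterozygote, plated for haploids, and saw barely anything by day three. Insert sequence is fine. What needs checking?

My first bet is that you scored too early. Spores must germinate, and a partly rescued strain can grow slowly, so keep the plates from drying out and read them through day seven.

Next, compare your vector with the paper's, since promoter strength and copy number can decide whether rescue works. A GAL promoter needs galactose without glucose, and spores germinate poorly on galactose, so constitutive GPD or TEF is easier. Remove any tag the authors didn't use.

The other likely problem is haploid recovery. Look for tetrads under the microscope, and if they're scarce, sporulate freshly grown cells for seven to ten days at 25°C and plate more. Check that the medium suits both your strain and your plasmid marker.

To separate these, run yeast DFR1 in your backbone and empty vector alongside, plating on haploid medium with and without G418 while selecting for the plasmid. Few colonies without G418 points to sporulation, plasmid loss or medium. If yeast DFR1 fails only with G418, suspect the vector's expression or the plating assay itself. If only human DHFR fails, check its level by western and, if it's low, try a stronger promoter or 2-micron vector.

Haploid selection can also miss real rescue, especially weak rescue, even when the yeast control works. This varies between labs, so check before recloning by dissecting about twenty tetrads on YPD, alongside both controls, and allowing a week. Recurring G418-resistant colonies count as rescue, even tiny ones, if they depend on the plasmid (no growth on 5-FOA for a URA3 vector).

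Failing that, request the authors' plasmid and dissect tetrads under their conditions.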